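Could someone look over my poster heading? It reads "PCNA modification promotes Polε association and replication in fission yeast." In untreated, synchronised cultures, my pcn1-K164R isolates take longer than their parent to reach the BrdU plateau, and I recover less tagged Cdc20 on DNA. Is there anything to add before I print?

**Accepted answer:** That heading would credit modification for defects probably caused by a partly broken clamp. Removing the ubiquitin ligase (rad18Δ) barely slows bulk incorporation, and bound Polε holds up in both rad18Δ and the SUMO ligase mutant pli1Δ. Print "pcn1-K164R impairs replication and is probably hypomorphic."

Findings elsewhere are mixed, so repeat your assays with those deletions and rad18Δ K164R. A ubiquitylation claim needs a defect shared by rad18Δ and K164R, with no worsening in the double. Expect quieter effects in rad18Δ: late regions falling behind, reduced PCNA on DNA and more single-stranded gaps.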